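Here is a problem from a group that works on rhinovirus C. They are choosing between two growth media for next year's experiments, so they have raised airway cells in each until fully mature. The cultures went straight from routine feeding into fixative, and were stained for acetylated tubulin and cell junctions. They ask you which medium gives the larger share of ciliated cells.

You may remember that rhinovirus C can strip a ciliated cell of its apical tubulin signal within 12 hours while leaving FOXJ1. In infected cultures, we therefore identify cells by FOXJ1 and describe cilia separately. Labs disagree about that effect, so you would check it against mocks.

Now, what happened to these cultures? They were fed and fixed. They are mature and never met the virus, so the ordinary count is right. Divide tufted cells by total surface cells, and compare the two media within each donor.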